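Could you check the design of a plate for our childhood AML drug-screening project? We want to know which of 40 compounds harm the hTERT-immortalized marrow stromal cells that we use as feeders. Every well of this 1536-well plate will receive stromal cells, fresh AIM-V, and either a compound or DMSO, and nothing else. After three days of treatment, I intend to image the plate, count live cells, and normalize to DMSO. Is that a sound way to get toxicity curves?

Yes, run it as you describe. The trouble to watch for with these feeders arises when thawed primary leukemia cells are added in fresh serum-free medium. Some samples make the layer detach and clump, while wells containing only stroma stay intact. Your plate contains only stroma, so there is no sample to set this off and no reason to prepare stroma-conditioned medium.

Seed the cells evenly, confirm that they have attached, and add each compound as a dilution series in replicate. Keep the DMSO concentration the same throughout, and spread the vehicle wells across the plate. At readout, check a few images to confirm that the software outlines the cells correctly.

Calculate percent survival as 100 times the live count in a treated well, divided by the mean live count in the vehicle wells. Fit survival against log concentration for each compound. If the vehicle wells look healthy, read a reproducible, dose-dependent loss of cells as an effect of the compound on the stroma, and flag those concentrations for your project.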